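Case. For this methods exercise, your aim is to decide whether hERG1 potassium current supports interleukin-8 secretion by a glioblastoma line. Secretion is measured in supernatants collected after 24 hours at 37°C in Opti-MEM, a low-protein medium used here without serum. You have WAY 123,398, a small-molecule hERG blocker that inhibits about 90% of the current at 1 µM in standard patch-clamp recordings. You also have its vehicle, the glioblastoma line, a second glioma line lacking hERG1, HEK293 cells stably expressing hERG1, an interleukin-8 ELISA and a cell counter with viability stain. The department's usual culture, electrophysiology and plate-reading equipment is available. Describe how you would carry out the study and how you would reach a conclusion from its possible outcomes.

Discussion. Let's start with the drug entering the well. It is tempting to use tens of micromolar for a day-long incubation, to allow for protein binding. Leaving out serum weakens that argument, but does it establish that 1 µM is enough? The 90% figure comes from brief recordings in saline. Opti-MEM still contains some protein and many other ingredients, and a day at 37°C allows breakdown or loss to cells and plastic. I can't tell how much activity survives, and a large loss would make a necessary current look dispensable. The dose should therefore come from a measurement in this medium.

I would prepare 1, 5, 15 and 40 µM drug in fresh saline, in Opti-MEM warmed for 15 minutes, and in Opti-MEM kept over glioblastoma cells for 24 hours. I would apply each to patched HEK293-hERG1 cells and compare tail currents with matching drug-free solutions. The secretion series would then extend to the lowest dose still blocking about 90% after a day, stopping at 1 µM if that suffices.

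Both glioma lines would receive every dose and matched vehicle in three independent experiments, with interleukin-8 expressed per viable cell. A fall that follows measured block and spares the negative line would support a role for the current, though it rests on one drug. A fall in both suggests another target. Unchanged secretion counts against a role only where incubated medium still blocks strongly, and is otherwise inconclusive.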